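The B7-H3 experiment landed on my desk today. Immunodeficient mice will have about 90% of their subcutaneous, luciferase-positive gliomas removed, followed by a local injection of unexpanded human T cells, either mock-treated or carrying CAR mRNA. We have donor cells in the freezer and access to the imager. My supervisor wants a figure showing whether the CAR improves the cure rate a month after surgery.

Cures here arise in two ways: the CAR acts early, and donor T cells can clear remnants later without it. Unexpanded mock cells may cure around 80–100%, leaving my one-month figure almost no room to show benefit.

I'll therefore make tumor burden over days 2–8 primary, imaging after surgery and every other day, and comparing changes in log signal against same-donor mock cells. Expanding the cells for about five days may also lower background cures. The evidence is limited, and this window is unverified for unexpanded cells, so I'll pilot our donor's timing before fixing it.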